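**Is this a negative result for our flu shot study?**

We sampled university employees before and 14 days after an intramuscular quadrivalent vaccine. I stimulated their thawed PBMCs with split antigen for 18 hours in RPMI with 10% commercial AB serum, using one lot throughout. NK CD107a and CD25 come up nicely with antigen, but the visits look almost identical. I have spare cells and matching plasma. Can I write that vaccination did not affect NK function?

**Best answer:** Not yet. Influenza IgG in your AB serum drives both markers at either visit. CD25 also needs type I interferon, but shows no detectable need for T cell IL-2.

Repeat with IFN-γ as your readout, using that lot both untreated and protein G-depleted. Subtract no-antigen wells, compare visits within each medium, and split donors by cytomegalovirus serostatus.

Then put each donor's before and after plasma on the same prevaccination cells and read CD107a, keeping any different vaccine types apart. It can rise after intramuscular vaccination, although labs have also seen it fall, so see which way yours goes.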